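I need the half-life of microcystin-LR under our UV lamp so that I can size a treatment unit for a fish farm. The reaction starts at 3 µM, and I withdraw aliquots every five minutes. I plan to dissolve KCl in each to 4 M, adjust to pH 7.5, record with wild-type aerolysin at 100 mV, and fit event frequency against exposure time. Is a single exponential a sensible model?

It may be, but dilute before recording. Aerolysin's efficient capture and long retention mean that micromolar MC-LR gives two-level blockades that often stay blocked. Early aliquots would be undercounted, making decay look too slow.

Dilute the starting aliquot sixtyfold in 4 M KCl buffer to reach 50 nM. Dilute later ones less only while events remain single-level and clear fully. Read concentrations from a matching calibration, multiply by each dilution factor, and fit those. Check a few by LC–MS/MS, since breakdown products might also register. For MC-LY or MC-LW, use at most 25 nM and about 160 mV.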